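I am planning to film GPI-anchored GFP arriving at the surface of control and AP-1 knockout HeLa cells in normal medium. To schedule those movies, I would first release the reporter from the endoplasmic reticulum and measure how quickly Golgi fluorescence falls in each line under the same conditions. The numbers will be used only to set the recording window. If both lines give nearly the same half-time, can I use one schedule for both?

Yes, you can use one schedule, provided the Golgi signal also peaks at about the same time.

These curves become misleading when someone uses them to decide how much a sorting factor matters. In HeLa cells, removing the adaptor AP-1 hardly affects the rate at which GPI-anchored cargo leaves the Golgi, although it clearly slows exit when microtubules have been depolymerized with nocodazole. Anyone wanting to call AP-1 dispensable would therefore need to compare the lines with and without that drug.

You are only setting a recording window, and your movies will use the same intact cells as your timing measurement. Bulk exit speed in those cells is exactly what fluorescence decay gives you. However the cargo gets out, the time it takes is the number you need.

Release the reporter with 100 µg/mL cycloheximide to stop new synthesis, outline the Golgi with a marker, and follow it for two hours. Note the peak time and the time taken to fall halfway from it. Then schedule your surface movies to cover that decline in both lines.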